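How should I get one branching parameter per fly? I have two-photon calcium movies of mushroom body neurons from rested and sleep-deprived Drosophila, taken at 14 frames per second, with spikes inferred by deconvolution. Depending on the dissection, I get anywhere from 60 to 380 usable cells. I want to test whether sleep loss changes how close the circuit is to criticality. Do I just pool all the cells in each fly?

Your movies come from following one unchanging handful of a circuit's neurons, with everything they fire in about 70 ms lumped into a frame. The usual estimator, multistep regression, is built to withstand spikes going missing at random. Fixed cells combined with slow frames can make it read low, badly so under about 100 cells. If one group dissects worse, pooling everything can manufacture a sleep effect.

Take the per-frame total A(t), find the slope of A(t+k) against A(t) at each lag k, and fit b·m^k to those slopes, using the same lags throughout. Repeat on many random selections of, say, 40, 80, 125, 200 and 300 cells, as each fly allows, and graph m against size.

Before looking at the labels, settle on a single size where the graphs flatten. Published thresholds have thin support, so trust your own. Give each fly its mean m at that size, and say how many per group had too few cells. Then try other sizes, including a smaller one that readmits them. If your graphs are flat throughout, you can pool after all.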